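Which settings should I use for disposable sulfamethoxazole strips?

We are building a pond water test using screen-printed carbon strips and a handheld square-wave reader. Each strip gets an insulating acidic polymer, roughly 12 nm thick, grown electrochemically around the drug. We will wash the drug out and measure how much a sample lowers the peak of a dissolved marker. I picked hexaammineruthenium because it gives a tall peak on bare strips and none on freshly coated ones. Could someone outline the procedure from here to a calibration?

Best answer: Reopen the choice of marker first, and start with ferricyanide. Your check shows that the unwashed coating is a barrier, but samples will meet the washed coating, which is more porous and may be only half as thick. Hexaammineruthenium can react almost freely at such a film, whether its sites are filled or empty. Ferricyanide gives a smaller peak on an anionic film because it is still hindered, and that lets binding change its current. The same reasoning holds with strips and square waves.

1. Make imprinted strips and identical controls without the drug. Record peaks when bare and after coating, using 10 mM ferricyanide in pH 7.4 phosphate buffer. Locate the peak against your strip's reference, then keep the settings fixed.
2. Extract gently. Try 30 minutes in stirred 0.1 M NaOH if your polymer and inks tolerate it. Methanol or longer washing can reduce rebinding.
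3. Record I₀. It should rise substantially but remain clearly below the bare peak. Full recovery suggests an unsuitable marker or a damaged film.
4. Rinse with a fixed volume of water and incubate in stirred, marker-free sample until the response levels off, about 30 minutes. Rinse identically and record I.
5. Calculate S = (I₀ − I)/I₀. Choose the marker and extraction by S and its margin over the control.
6. Plot S against log concentration for both strip types, initially over 10–1000 nM. Use a fresh strip each time, since re-extracted films can behave erratically. Similar slopes suggest that much of the response is nonspecific.
7. Check blank incubations, spiked pond water and related sulfonamides.

The preference for ferricyanide rests on a single polymer and template, so confirm it by following both markers through the bare, coated, extracted and rebound stages. That comparison is essential if ferricyanide stays completely blocked after washing.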